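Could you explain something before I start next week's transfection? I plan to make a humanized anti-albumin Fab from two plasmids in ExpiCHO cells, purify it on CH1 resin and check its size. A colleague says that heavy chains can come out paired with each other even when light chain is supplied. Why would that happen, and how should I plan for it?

Certain humanized heavy chains self-pair because they meet through a Fab-like interface, promoted by particular CDR2 and CDR3 residues. How they get secreted is less certain: the second heavy chain may stand in for light chain and release BiP, the chaperone that retains unpaired CH1.

The resulting disulfide-linked Fd homodimer binds your resin and resembles Fab in size, bands and melting temperature. Calculate the Fd–light and Fd–Fd masses, then look for both by non-reduced intact LC-MS. Accept the batch as Fab only if Fd–light appears without detectable Fd–Fd.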